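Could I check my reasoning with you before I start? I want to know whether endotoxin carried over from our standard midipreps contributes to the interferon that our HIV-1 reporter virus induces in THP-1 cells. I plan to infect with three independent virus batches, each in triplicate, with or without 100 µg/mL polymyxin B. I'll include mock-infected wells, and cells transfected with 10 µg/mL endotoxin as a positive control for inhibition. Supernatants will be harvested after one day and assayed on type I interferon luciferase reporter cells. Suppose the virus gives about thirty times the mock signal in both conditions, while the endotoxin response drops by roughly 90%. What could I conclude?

Let's start with what polymyxin B does. It binds lipid A, so we are asking whether the interferon signal survives when endotoxin is neutralised. Our first worry might be that carried-over endotoxin is packaged with transfection reagent and shielded from the drug. But the positive control is also transfected, and it loses 90% of its response. Its dose should also far exceed anything reaching the THP-1 cells after plasmid purification, dilution in producer medium and virus harvest. For endotoxin to explain the viral signal, that much smaller amount would have to be both potent and almost completely protected in all three batches, which is unlikely.

Next, 100 µg/mL is a lot of polymyxin B. Could it stress the THP-1 cells, or carry over and dampen the reporter cells, making the control's drop nonspecific? If so, we would expect the viral response to fall too, and it doesn't. The drug could conceivably boost the viral response by just enough to hide a lost endotoxin component, but that needs a coincidental cancellation. We can compare raw luminescence in the mock wells with and without drug, and use an interferon dilution series to confirm that thirtyfold is below the reporter's ceiling.

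Now we can put rough numbers on it. If endotoxin supplied half of the induced signal and we blocked 90% of that half, thirtyfold would fall to about seventeenfold. We would see that easily, whereas a contribution of a few percent could go unnoticed.

So your reasoning holds. With that result, we could conclude that midiprep endotoxin makes no substantial contribution to the type I interferon these stocks induce in THP-1 cells at one day. Identifying which component of the stocks does trigger it is a separate question, but you can run this experiment as planned.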